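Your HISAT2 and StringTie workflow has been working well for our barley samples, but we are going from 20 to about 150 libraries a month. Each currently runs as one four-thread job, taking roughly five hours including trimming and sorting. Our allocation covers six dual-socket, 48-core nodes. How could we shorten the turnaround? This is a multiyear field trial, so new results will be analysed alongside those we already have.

I'd keep the workflow and run more libraries at once. At 20 core-hours each, 150 libraries need about 3,000 core-hours a month. Assuming 48 cores per node, your 288 cores fit 72 four-thread jobs, so the whole month's work takes three waves, or about 15 hours. Allow a day or so with disk contention.

- Submit one library per task through a job array, Snakemake or Nextflow. Request cores and memory explicitly, and check that the scheduler lets jobs share nodes.
- Stay near four threads for large batches, since extra threads give diminishing returns. Eight to twelve make sense for a few urgent libraries.
- Measure peak memory on an existing job and add about 20%. Barley's index is large, so memory may limit you before cores do. HISAT2's --mm option lets jobs on a node share the index, and remember that samtools sort's -m setting is per thread.
- Put the index and temporary files on local scratch, and pipe HISAT2 directly into samtools sort to avoid writing SAM files.

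Try one node with six and then twelve simultaneous jobs, and compare libraries finished per hour. If twelve brings little gain, check disk waits and memory first, then try binding each job to one socket. Time the individual steps too, because single-threaded trimming or compression can take much of those five hours.

For a multiyear trial, freeze the software versions, reference, annotation and analysis settings, ideally with a container. Keep aligning each library whole, because HISAT2 learns splice sites as it runs, and splitting the reads into chunks can make some multimappers look unique, which could add a small difference between years. Rerun three or four old libraries to confirm that the counts agree. Quantify with StringTie -e against a fixed GTF, and keep the BAMs so that you can requantify everything if you later merge in new transcripts.

Salmon would be faster if you eventually need only known transcripts, but switching means reprocessing all earlier libraries so that the method isn't confounded with year. At this volume, you have no need to switch.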